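Many processes reward extra force only up to a point, after which losses grow faster than gains.

Biologists fish for a gene regulator's partners by anchoring it on DNA and adding nuclear extract. Past a certain loading, additional regulator can bring back a smaller catch. Crowding may be responsible, or escaped regulator may intercept the partners in solution.

Analytical chemists measure peptides by colliding them with gas and counting fragments. On one common instrument, certain short peptides give their best signal at about half the customary collision energy, probably because rougher handling shatters the useful fragments.

The mechanisms differ, but both curves turn downward where the user expects a climb. Computer models can behave this way too.

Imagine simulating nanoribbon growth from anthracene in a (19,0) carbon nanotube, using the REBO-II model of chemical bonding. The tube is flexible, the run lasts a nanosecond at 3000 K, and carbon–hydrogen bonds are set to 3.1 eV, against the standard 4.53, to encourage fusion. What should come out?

Bond weakening is this experiment's dial, like protein loading or collision energy, and it has been turned a long way. In the slightly narrower (18,0) tube, such settings strip away the hydrogen that caps a ribbon's edges, and the carbon curls. We should suspect that cages or inner tubes await here too, making anthracene look unfairly hopeless.

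Unlike collision energy, this dial should not start at its minimum, where tightly bound hydrogen stops a ribbon from forming. The known window is just 3.7–4.0 eV or so. Aim for 3.8 by changing only the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹. Because diameter may shift the window, sweep 1.50–1.57 in hundredths, looking for a product that has many hexagons, lies flat and retains its hydrogen border.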